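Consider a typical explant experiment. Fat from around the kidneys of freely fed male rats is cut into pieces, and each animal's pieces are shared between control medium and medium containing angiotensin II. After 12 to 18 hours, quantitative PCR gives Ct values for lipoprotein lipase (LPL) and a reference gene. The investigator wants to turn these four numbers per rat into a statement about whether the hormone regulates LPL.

Take the fat about six hours after lights-on, without ever withdrawing food. The reason follows from how the numbers arise.

Let B be the normalized LPL level in control medium. Treatment leaves B × (1 − s), where s is the fraction suppressed. Since each PCR cycle roughly doubles the product,

ΔΔCt = (LPL Ct − reference Ct)treated − (LPL Ct − reference Ct)control = −log₂(1 − s).

Hence 2^(−ΔΔCt) = 1 − s. Pairing cancels B, but anything that alters s remains.

Now s appears to depend on how much phospholipase C β4 the tissue holds at dissection. This signaling protein is high from midway through the light phase until lights-off, and fasting depletes it. At lights-on or mid-dark, s is near zero even in fed rats, so fold change approaches one however many animals are used. Collection two or three hours after lights-on is untested and risks the same outcome.

The support for this timing is thin and confined to young adult males' perirenal fat. Verify it by comparing ΔΔCt between collections zero and six hours after lights-on.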